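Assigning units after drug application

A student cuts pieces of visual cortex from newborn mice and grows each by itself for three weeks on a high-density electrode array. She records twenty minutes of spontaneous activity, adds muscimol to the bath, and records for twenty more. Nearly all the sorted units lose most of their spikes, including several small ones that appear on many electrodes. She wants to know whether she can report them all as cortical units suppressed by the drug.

She can. Suppression becomes a misleading guide to origin when living thalamic axons run past the electrodes. In an intact animal, cortical muscimol can remove about four fifths of their spikes, so they are easily mistaken for inhibited local cells. There, one looks for continued firing beside almost silent neighbors and a slow, widespread second waveform peak, then confirms by silencing the thalamus. Laboratories differ on that axonal drop, so anyone recording in vivo should check it in their own preparation.

These pieces of cortex, however, have grown alone for three weeks. Any thalamic fibers were severed at dissection and have long since degenerated. The small, widespread signals may well be axonal, but those axons belong to neurons in the culture.

The ordinary analysis therefore applies. Keep well-isolated units whose waveforms stayed stable, and calculate percent suppression as 100 × (1 − rate after / rate before). Summarize the values for each culture, and compare them with a vehicle addition to allow for disturbance of the bath. Report the units as cortical.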